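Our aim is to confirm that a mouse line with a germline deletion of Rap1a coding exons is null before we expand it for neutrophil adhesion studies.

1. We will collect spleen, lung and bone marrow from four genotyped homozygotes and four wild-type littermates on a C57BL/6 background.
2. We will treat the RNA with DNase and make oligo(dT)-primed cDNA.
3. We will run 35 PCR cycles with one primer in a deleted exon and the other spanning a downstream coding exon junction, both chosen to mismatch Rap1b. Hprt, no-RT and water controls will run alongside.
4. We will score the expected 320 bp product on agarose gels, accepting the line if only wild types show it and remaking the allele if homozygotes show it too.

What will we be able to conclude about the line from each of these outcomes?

The deletion removes one primer site from the Rap1a locus, but could both sites exist elsewhere? Your mismatches should exclude Rap1b. However, mice carry many retrocopies, which are spliced messages reinserted into the genome. A recent Rap1a copy would retain both the deleted exon and your junction. If transcribed and polyadenylated, it could give the same 320 bp product despite DNase, with clean no-RT and water lanes. At 35 cycles, little RNA would be needed.

A band in homozygotes would therefore show only that some RNA resembling Rap1a is present, and you would risk discarding a good line. A band in wild types alone would show that transcripts containing that exon are undetectable, supporting a null provided the deletion removes sequence essential to the GTPase.

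I would search the genome with the spliced Rap1a sequence for intronless copies, then run your experiment. If homozygotes give a band, clone it and sequence several clones, comparing the bases that distinguish parent from copies. Consider remaking the allele only if the product traces to Rap1a itself in confirmed homozygotes.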